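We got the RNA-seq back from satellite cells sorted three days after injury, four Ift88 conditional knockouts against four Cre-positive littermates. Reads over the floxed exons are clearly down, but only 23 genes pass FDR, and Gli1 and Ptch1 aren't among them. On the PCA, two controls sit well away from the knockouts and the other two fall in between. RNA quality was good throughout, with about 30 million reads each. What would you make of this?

My first suspicion is that your controls are two different genotypes. Cre-positive littermates can be +/+ or flox/+, and the latter lose one Ift88 copy after tamoxifen. In adult satellite cells, that can be enough to reduce ciliation and impair regeneration. If the two intermediate samples are heterozygotes, they would shrink the fold changes and inflate the variance, leaving few significant genes. Four points on a PCA can't establish that, so I would check the following.

1. Look up or repeat each control's full genotype. If either parent was flox/flox, all four are heterozygous, which could still shorten your gene list, but the split needs another explanation. Also compare floxed exon coverage with the rest of Ift88 in each sample. Heterozygotes should be intermediate, although low counts make PCR more reliable.

2. See whether the split follows sex, litter, sort day or library batch. If so, add that factor to the model, provided it isn't confounded with genotype.

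3. Check sort purity and injury response. Day 3 muscle is full of macrophages, so look at Ptprc, Lyz2 and Pdgfra for contaminating cells, and Pax7, Myog and Mki67 for differences in activation. Contamination calls for tighter gates next time.

4. Estimate the remaining intact transcript in each knockout. Cells that escape deletion can expand after injury, and a substantial residual signal would justify more tamoxifen.

If genotype explains it, refit with heterozygotes as their own partial-loss group, or with floxed allele count as 0, 1 or 2 to test for a trend, and treat the comparison against the two wild types as exploratory. Don't drop samples on PCA position alone. Ranked gene set testing may recover pathways that the FDR list misses. Then build up to four to six tamoxifen-treated, Cre-positive +/+ controls, processing new knockouts alongside them. More mice will help more than deeper sequencing.

I wouldn't rule out Hedgehog yet. Inspect the counts and confidence intervals for Gli1 and Ptch1, since Gli1 is often barely expressed and cilium loss impairs both GLI activation and repressor formation. A more direct test is qPCR for both after treating sorted cells with about 100 nM SAG for 24 hours.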